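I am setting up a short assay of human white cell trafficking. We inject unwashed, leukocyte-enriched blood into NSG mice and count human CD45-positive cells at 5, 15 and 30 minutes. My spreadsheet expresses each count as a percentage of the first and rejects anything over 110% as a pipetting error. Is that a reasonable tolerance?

Remove that ceiling, because it would discard real behavior. Your first bleed catches the cells when many have already left the blood. Their apparent return can lift leukocytes severalfold by 30 minutes, and red cells also tend to exceed baseline over 2–4 hours. The height is poorly established, so no fixed cutoff is safe. Instead, add washed fluorescent mouse red cells to the inoculum and check their stability. Rising human counts with a steady tracer suggest returning cells. Find the trough with closely spaced pilot bleeds starting at 1 minute.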